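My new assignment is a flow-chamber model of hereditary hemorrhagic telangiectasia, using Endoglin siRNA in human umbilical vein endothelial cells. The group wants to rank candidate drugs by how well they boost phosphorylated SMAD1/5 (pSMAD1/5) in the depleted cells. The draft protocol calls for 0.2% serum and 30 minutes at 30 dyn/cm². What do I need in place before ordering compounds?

The whole ranking assumes that depleted cells signal too little. They will under the draft protocol. In 20% serum, though, I should expect no detectable shortfall at 30 minutes and a marked excess after 24 hours of shear. I could end up rewarding drugs for boosting a signal that is already too high in fed cells.

So I need the untreated baseline first. I'll put scrambled and Endoglin siRNA cultures in medium containing 20% fetal calf serum and 50 µg/mL endothelial cell growth supplement, then collect sheared cells at 30 minutes and 24 hours. The long runs get a 2.5-hour ramp to 30 dyn/cm². Both groups also get static 24-hour partners, since nobody has settled whether the excess takes adaptation to flow or simply more time without Endoglin. I'll credit flow only if the excess is bigger under shear.

Whether patients' vessels behave this way is an open question, so any hits will be cell-culture leads. I'll hold the order until the baseline is in, then score compounds by how closely they return pSMAD1/5 to control levels in full medium.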